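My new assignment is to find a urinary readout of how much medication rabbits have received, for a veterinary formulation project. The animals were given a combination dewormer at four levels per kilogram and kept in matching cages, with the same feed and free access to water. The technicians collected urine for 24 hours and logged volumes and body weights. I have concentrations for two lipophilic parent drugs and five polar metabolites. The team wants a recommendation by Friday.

My instinct is to turn everything into daily output, but that only helps if concentration falls steeply enough as volume rises. Matching cages and a whole day's urine may have smoothed away much of that effect. Meanwhile, whatever stayed on the trays makes my volumes wrong, and the parent concentrations may barely depend on flow.

In similarly kept rats, conversion can make most of a mixed panel follow dose worse. Even polar metabolites can slip, or pick up just a few hundredths of R². The evidence is slim and I can't carry those sizes over to rabbits, but I shouldn't presume that scatter means dilution. Absorption, metabolism and extraction recovery could matter more. I'll begin with concentration and work through all seven analytes.

First, I'll see whether volume moves with dose. If so, multiplying changes the signal too, and I should ask whether the drugs affect the kidneys.

Second, I'll multiply concentration by volume to get amount. Dosing was by weight, so I'll also try amount per kilogram if the rabbits differ in size.

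Third, I'll take logs of detected concentrations and the matching volumes, then remove their dose-group means, calling the remainders c and v. Conversion changes the residual variance from Var(c) to Var(c) + Var(v) + 2Cov(c,v), so the covariance must be negative enough to pay for the added term.

Fourth, I'll find the slope of c on v. Zero means no flow dependence, −1 means pure dilution, and anything above −0.5 means multiplying increases log-scale scatter.

Fifth, I'll fit each measure against dose using the same rabbits, and bootstrap rabbits within groups to put an interval on the R² difference.

Last, I'll look at rank correlations and overlap between neighbouring doses, in case the curve simply levels off.

I'll recommend concentration except where amount clearly earns its place. If the team later wants the fraction of dose excreted, that will need amounts anyway.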